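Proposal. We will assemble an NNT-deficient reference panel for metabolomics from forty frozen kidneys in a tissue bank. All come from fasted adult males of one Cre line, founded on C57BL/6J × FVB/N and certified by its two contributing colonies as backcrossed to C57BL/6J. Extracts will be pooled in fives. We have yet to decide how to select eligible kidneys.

Review. Eligibility depends on a single locus, whereas the certificates describe a breeding history. Alleles from an outside founder are lost by chance, so one colony may keep what another has shed.

FVB/N could have left functional Nnt in either colony. One carrier kidney would then bring NNT-competent tissue into a pool advertised as deficient.

That remains a possibility to test in this line. However, Jackson-derived K18-hACE2 mice can retain intact Nnt despite in-house backcrossing, probably by this route, so good records do not establish the deletion.

Select by each animal's genotype. Before extraction, chip a fragment from every kidney and run a PCR that distinguishes both alleles. Admit only deletion homozygotes, repeat failed reactions, and record the result separately from colony and certificate.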